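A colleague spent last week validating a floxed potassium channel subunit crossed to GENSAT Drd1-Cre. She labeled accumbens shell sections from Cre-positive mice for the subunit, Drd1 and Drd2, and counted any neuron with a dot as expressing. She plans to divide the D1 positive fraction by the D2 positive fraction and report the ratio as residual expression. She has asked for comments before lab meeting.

That ratio could report a partial, selective knockout when loss is actually complete in D1 cells and extensive in D2 cells. Her denominator is the main problem, because GENSAT Drd1-Cre can eliminate a floxed message from the majority of shell D2 neurons. Her numerator may be pure background, since a one-dot rule can pass about a fifth of cells in a full knockout.

She should restain with Cre-negative and germline-null brains in the same run, use those to choose intensity and dot cutoffs, and rescore blind. She should also check whether the probe overlaps surviving exons and test for shortened transcripts by RT-PCR across the deletion.

Each neuron type then gets its own retention estimate from the positive fractions: (conditional − null) / (Cre-negative − null). Values near zero for D1 and one for D2 would support selectivity.

Her allele may pass, as the concern rests on limited evidence. If D2 signal falls, she should report mRNA loss, because staining cannot distinguish early recombination from indirect downregulation.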